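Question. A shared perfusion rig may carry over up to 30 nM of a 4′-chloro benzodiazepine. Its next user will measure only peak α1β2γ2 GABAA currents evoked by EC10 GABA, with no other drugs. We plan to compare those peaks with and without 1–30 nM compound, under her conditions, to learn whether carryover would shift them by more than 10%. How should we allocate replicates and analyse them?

Model answer. A peak current pools actions that may disagree, much as one estimate of natural selection across related species can obscure opposite trends in different lineages. With some 4′-chloro compounds, potentiation at the classical benzodiazepine site probably hides inhibition elsewhere. Calling this compound inactive would therefore require curves with the blocker flumazenil.

Here, however, the pooled response is exactly what is wanted. The next user has the same receptor and GABA level, and adds nothing that could upset the balance. Any cancellation in our test will also occur in her recordings.

Put all replicates into the planned comparison, with time-matched vehicle controls and a sample size based on the rig's usual variability. Accept the carryover if the current ratio's confidence interval lies within 0.90–1.10 at each concentration.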